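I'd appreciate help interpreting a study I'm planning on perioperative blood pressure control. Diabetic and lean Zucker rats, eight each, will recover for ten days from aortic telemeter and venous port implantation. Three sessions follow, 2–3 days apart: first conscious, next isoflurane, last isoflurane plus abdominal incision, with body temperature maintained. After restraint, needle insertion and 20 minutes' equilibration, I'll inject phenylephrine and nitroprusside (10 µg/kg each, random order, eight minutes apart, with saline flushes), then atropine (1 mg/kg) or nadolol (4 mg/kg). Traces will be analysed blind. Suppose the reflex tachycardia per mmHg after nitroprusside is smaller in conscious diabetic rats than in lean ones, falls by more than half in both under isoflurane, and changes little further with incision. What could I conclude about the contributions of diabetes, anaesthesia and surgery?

The natural reading is that diabetic rats have a weaker cardiac baroreflex response to falling pressure, that isoflurane strongly depresses this response in both groups, and that incision adds little.

Because the sessions always run in the same order, something accumulating between them could masquerade as anaesthesia. It would, however, have to halve the reflex between the first two sessions and then level off. Phenylephrine and nitroprusside act for minutes, and single small boluses won't desensitise anything for days. Atropine is cleared within hours. Nadolol is the best candidate, since residual beta blockade would blunt tachycardia, but it follows each day's reflex tests, and its half-life in rats is roughly a few hours, so 48–72 hours should leave very little. Ten days allows most recovery from implantation, and further healing or habituation to restraint would tend to improve the reflex, the opposite of your result. Isoflurane, by contrast, readily causes depression of this size.

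The straightforward reading therefore holds. The diabetic phenotype, which in this model includes obesity, is associated with impaired reflex tachycardia before any anaesthetic is given. Isoflurane accounts for most of the perioperative loss in both groups, and abdominal incision produces little further change in the already depressed reflex.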